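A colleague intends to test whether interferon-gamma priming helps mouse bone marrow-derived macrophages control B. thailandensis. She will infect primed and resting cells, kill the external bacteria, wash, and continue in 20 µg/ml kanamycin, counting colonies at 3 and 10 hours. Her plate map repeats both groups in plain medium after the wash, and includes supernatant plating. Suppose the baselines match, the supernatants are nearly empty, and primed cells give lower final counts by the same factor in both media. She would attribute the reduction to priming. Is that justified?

Yes, it is. Continued kanamycin misleads when the difference of interest depends on its presence. In mouse bone marrow-derived macrophages, a dose of 20 µg/ml that scarcely kills in medium depresses the counts of two related Burkholderia species over seven hours. The more sensitive species then seems to survive worse, although the pair grow alike once the drug is omitted. A gap seen only in treated wells would thus be weak evidence about what the macrophages can do.

Her plate map already answers that concern. The wells in plain medium have no kanamycin after the wash, and on the readings supposed, priming lowers their counts just as much. The continuing dose cannot be responsible for a difference that keeps its full size without it. Matching baselines and nearly empty supernatants also give her no reason to blame unequal starting loads or growth in the medium.

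She needs no extra control or redesign. She should analyse the counts as planned, show both media, and report that priming improves macrophage control of B. thailandensis.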